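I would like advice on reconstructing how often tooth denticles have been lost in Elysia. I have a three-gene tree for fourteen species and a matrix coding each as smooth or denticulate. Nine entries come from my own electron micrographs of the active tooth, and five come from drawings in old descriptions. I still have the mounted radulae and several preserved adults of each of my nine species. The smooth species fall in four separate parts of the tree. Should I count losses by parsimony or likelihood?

Each entry in your matrix began as a view of one small part of a radula. Teeth form in the ascending limb, serve in the active position and then pass into the descending limb. Their edges need not match, and an old descending tooth can bear denticles when the active tooth has none. Some of your apparent losses could therefore reflect which tooth was pictured. Rescore before choosing a model, starting with the smooth species.

1. Lay each radula on its side with the cutting edges of both limbs exposed. On an overview image, number the teeth in both directions from the active one.
2. Use scanning electron microscopy along the full edge of every accessible, fully formed tooth, including the entire descending limb. This step matters most, so continue even when the first teeth agree.
3. Record each tooth's position, damage and state: denticulate, smooth or unscorable. Tilt the stage before accepting smooth. Broken, dirty or hidden edges are unscorable.
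4. Tabulate denticulate teeth out of scorable teeth for each limb, in several adults per species.
5. Code an animal as smooth only if both limbs lack denticles, and state coverage and resolution. Record mixed animals as "smooth or finely denticulate within one radula", illustrating both states with their positions.
6. Mark the old smooth records as unconfirmed if they rest on light microscopy or one tooth.

Then run the reconstruction, treating unconfirmed entries as missing. A species with clear denticles on any tooth has not lost the ability to make them. Where the character varies within individuals, it also cannot separate species on its own.

Little is known about how common mixed radulae are or what causes them. Consistently denticulate unused teeth and smooth used teeth across your adults would support wear. If the states are scattered, report that and leave the cause open.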